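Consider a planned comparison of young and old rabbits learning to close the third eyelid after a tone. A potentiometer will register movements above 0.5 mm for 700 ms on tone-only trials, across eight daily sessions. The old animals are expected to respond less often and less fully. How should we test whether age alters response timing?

The groups differ in vigour as well as, possibly, in timing, and a measure sensitive to both will pass one off as the other. Slow-growing yeast, for example, gain little volume before committing to division, and so seem to commit early even when they wait the normal time.

In mice, small random movements cross a threshold of 0.1 closure and make up more of a poor learner's detections, distorting onset and peak alike. Suspect this in old rabbits, whose latencies would drift toward mid-window and suggest a faulty clock.

To find out, run the detector on stimulus-free periods, and plot amplitude against latency, looking for small movements strewn across the window. Put each trial's amplitude in the main onset and peak models, alongside age and session, with random effects for rabbit and session within rabbit. Confirm that the ages overlap in amplitude, and report adjusted and unadjusted differences.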